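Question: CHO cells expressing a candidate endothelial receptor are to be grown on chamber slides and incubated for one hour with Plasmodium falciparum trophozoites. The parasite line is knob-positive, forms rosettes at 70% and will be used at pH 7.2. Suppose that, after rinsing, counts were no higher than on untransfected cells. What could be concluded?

Model answer: Absence is being inferred from a single binding reaction, in material that has other things attached. Anything lying over a site can silence it without removing it. On blots of oxidized cells, for example, a protein band can fade while the protein stays put, probably because a modification hides it from the antibody.

Here, rosette partners could separate the adhesin from the CHO cells, and a true receptor would be dismissed. We could conclude only that no binding was detected under these conditions. Such false negatives can occur on endothelium, probably through shielding, but laboratories' findings vary, and the extension to transfectants is a suspicion.

To check, compare the short assay with overnight coculture of unpurified rings, at 5% parasitemia and 1% hematocrit without heparin, allowing contact to precede rosetting. Purified trophozoites are no substitute, since they clump with one another. Because adhesion may be weak, clear both slides by gravity, face down in warm, bicarbonate-free RPMI for 30 minutes. Confirm maturation by smear, and look for binding above that on identically treated untransfected cells.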